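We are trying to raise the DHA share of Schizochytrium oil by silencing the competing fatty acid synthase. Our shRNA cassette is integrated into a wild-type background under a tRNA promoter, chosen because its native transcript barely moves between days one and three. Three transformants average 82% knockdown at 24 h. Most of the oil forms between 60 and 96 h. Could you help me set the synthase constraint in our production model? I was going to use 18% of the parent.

Keep 18% for the first day, but let it rise to about 32–38% by harvest. Knockdown in Schizochytrium weakens during fermentation even with promoters like yours, so a fixed constraint would exaggerate repression just when your oil is made.

Those numbers come from K(96) ≈ K(24) − 0.20, which gives 62% knockdown, and K(96) ≈ K(24)/1.2, which gives 68%. The host lacks RNA-dependent RNA polymerase (RdRP), which may explain the decline, and adding one buys back approximately 20% at 96 h. Equating that gain with your loss is an assumption, so flag the values as provisional.

Next, solve the model with final knockdown ranging from 47% to 77%. This is a subjective bracket, but it will show whether your DHA conclusion depends on the guess. If it does, assay your three transformants and the parent at 24, 60 and 96 h, and substitute the real values.

Should you need firmer repression, run the same cassette with and without a fission yeast RdRP for the full fermentation. Choose between them on their performance during oil accumulation.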